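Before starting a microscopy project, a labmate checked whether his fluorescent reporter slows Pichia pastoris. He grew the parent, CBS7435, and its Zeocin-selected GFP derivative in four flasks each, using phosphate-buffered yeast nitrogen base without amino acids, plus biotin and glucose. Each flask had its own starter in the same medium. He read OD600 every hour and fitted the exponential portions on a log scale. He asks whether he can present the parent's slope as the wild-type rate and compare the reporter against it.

He should go ahead with the comparison and present the parent's slope as the wild-type rate in this medium. The cultures do not need repeating.

A medium lacking amino acids becomes a concern when the supposed wild type is X-33. That strain descends from the histidine auxotroph GS115, shares over 70 other mutations with it, and has a His4 enzyme that works poorly because of a C557G substitution. It passes a dropout plate test while still growing slowly without histidine. Anyone seeking its maximum rate must add histidine to starter and main culture alike, and turn to the unmutagenized ancestor for a wild-type value.

His parent strain is that ancestor, since CBS7435 is another name for Y-11430. Its HIS4 is normal, and the reporter line was made from it by antibiotic selection. Neither passed through GS115, so a histidine dose series has no role here.

He can finish the analysis in the standard way:

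1. Subtract the medium blank and multiply by any dilution factor, using only readings taken within the spectrophotometer's linear range.
2. Plot ln(OD) against hours for each flask. Apply one rule to both strains for excluding the lag and the final slowdown.
3. Fit a line to each retained interval and check that the residuals show no curvature. Each slope is one estimate of µ.
4. Calculate each strain's mean and standard deviation, counting flasks as the replicates.
5. Express the reporter's cost as 1 − µ(reporter)/µ(parent), and give a Welch confidence interval for the difference between the mean rates. If that interval includes zero, its width shows how large a cost could have gone undetected.
6. State the strains, medium, temperature, shaking speed and fitting windows in the figure legend.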